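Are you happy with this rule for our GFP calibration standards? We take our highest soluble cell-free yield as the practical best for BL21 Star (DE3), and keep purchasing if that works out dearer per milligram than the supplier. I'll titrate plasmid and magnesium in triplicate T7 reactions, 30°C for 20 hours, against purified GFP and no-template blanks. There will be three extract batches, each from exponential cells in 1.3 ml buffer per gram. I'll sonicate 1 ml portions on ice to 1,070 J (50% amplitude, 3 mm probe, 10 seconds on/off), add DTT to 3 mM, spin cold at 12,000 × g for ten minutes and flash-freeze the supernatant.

Delivering 1,070 J to 1 ml is a substantial dose. With no heat loss, it would be enough in principle to raise the temperature by about 250°C. Ice and ten-second rests remove most of that heat, but the sample can still warm during each pulse, and prolonged cavitation can damage the translation machinery after lysis is essentially complete.

Would anything in the design reveal that? Purified GFP validates the measurement, and no-template blanks establish the background. Three batches sonicated identically could agree closely because they are equally damaged. Plasmid and magnesium titrations would then find a tidy optimum for an impaired extract, and you would keep purchasing on the strength of a limit imposed by your preparation. DTT added afterwards may reverse some oxidation, but it will not rescue heat-denatured proteins.

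Is the dose definitely excessive? No, since BL21 extracts can be fairly tolerant, and the energy actually absorbed depends on the probe and tube. But the rule treats the result as the strain's practical best, while holding fixed a setting that could materially lower it.

The other conditions worry me less. Exponential cells are rich in ribosomes, the buffer ratio gives a concentrated lysate, and a cold 12,000 × g spin is reasonable for this strain. Twenty hours at 30°C allows for synthesis and GFP maturation. Missing T7 polymerase would produce an obvious failure, rather than a plausible but mediocre yield.

Testing the dose is cheap, because you already divide each suspension into portions. Roughly half the energy should still break most cells in that volume, and the comparison needs no additional cultures.

I would therefore accept the rule after one addition. Sonicate a portion of each batch to about 550 J and run it beside the 1,070 J portion through the magnesium titration. If the lower dose gives consistently more soluble GFP, adopt it for the plasmid titration and costing. If it gives the same or less, keep 1,070 J and let your price comparison decide.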